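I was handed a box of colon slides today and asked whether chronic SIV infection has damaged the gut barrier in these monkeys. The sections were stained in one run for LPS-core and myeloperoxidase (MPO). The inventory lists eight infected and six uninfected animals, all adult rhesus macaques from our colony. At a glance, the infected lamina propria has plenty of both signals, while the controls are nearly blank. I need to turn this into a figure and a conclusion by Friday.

I should quantify both stains as usual and read an increase over the controls as a sign of barrier damage.

That reading would be unsafe if I were ranking different species. Healthy African green monkeys, for instance, have more colonic LPS and MPO than healthy rhesus and can resemble infected rhesus, although their epithelium is continuous and their peripheral nodes hold almost no LPS. A cutoff borrowed from rhesus would make them look ill. I would then need separate baselines, epithelial tracing and distant nodes to make sense of the difference.

My inventory, however, contains only rhesus. The controls already supply the right baseline, and in this species rising LPS and MPO are useful indicators of injury. The shared colony and staining run also make the groups easier to compare.

So my plan is the ordinary one.

1. I will have someone code the slides so that I score them blind, and I will check the negative staining controls for background.
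2. I will photograph 9–12 fields of lamina propria per animal at 200×, sampling systematically and avoiding folds and luminal contents.
3. I will fix one detection threshold for each stain and apply it to every image.
4. I will calculate 100 × positive area / tissue area for each field, then average the fields to get one LPS value and one MPO value per monkey.
5. I will plot all fourteen animals and compare the groups with a Mann–Whitney test, reporting the size of the difference alongside the variation between animals.

The nearly blank controls do not worry me, because healthy rhesus colon has virtually no MPO-positive cells. If the measurements bear out my first impression, I will report increased microbial translocation and inflammation, consistent with a damaged barrier.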